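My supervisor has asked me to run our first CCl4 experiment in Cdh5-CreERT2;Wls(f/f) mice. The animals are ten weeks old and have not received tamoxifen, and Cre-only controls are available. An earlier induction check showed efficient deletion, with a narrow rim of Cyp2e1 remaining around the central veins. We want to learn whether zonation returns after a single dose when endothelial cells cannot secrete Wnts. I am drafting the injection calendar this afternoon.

The standard routine is to induce, wait two weeks and then injure, but here that could remove the very injury I need. Once endothelial Wls is lost, a liver can look undamaged after CCl4 even with that Cyp2e1 rim. Some other zonation mutants remain partly or fully susceptible, so staining cannot substitute for measuring damage.

I will therefore reverse the order. Both genotypes get CCl4 on day 0, then tamoxifen daily for three days. Parallel groups get tamoxifen without CCl4, since deletion itself erases glutamine synthetase (GS).

On day 2, I will bleed for ALT/AST, and on days 3–5 I will examine histology and perivenous F4/80. Only comparable damage lets me attribute later differences to repair. Because this schedule has little evidence behind it, I will pilot it with an additional earlier bleed.

On days 5, 7 and 15, I will stain for GS, Cyp2e1 and E-cadherin. E-cadherin normally spreads during days 2–5, so I will count it as a defect only if it lingers around the veins.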